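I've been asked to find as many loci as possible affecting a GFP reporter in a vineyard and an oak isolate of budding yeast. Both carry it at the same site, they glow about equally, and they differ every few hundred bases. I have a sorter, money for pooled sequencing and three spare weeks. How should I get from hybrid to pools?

What will an allele frequency actually measure? Progeny inherit long blocks, so each reading totals several neighbours that needn't agree. Totals understate their parts: inert parts dilute, and contrary ones subtract. I remember this from the illusion of owning both a real and a rubber hand. A wrong-sided rubber hand weakens ownership while touch is still felt on both, so averaging the two ratings can bury the change.

My combined score is the block. A brightening allele beside a dimming one would send it to neither tail, and I'd miss both. Equally bright parents could hide plenty of these.

Such pairs are probably common enough that unselected intercrossing will give me more loci, as well as narrower peaks. Re-sorting mostly strengthens what is already exposed, so the spare weeks go to meioses first. I'll sporulate the hybrid, then mate spores randomly in bulk and sporulate twice more, keeping populations large and unselected. From over a million haploids of one mating type, I'll sort 100,000 per 5% tail. Other labs' results are mixed, so I'll sort first-meiosis progeny identically and compare locus counts at the same false discovery rate.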